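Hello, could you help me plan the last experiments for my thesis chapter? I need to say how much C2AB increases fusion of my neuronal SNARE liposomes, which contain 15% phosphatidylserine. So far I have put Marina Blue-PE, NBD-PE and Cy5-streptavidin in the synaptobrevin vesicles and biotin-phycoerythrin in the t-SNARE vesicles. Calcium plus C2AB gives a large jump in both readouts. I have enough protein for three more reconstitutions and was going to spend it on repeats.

Use that protein to test both labeling directions. C2AB responses can look large with your arrangement and far smaller with the opposite one, even for leakage-protected content mixing. Simple repeats would only make one possibly biased number more precise.

1. In each reconstitution, make your usual pair and a reversed pair, in which t-SNARE vesicles carry the lipid dyes and Cy5-streptavidin while synaptobrevin vesicles carry biotin-phycoerythrin.
2. Keep loading even, at 1:600 protein:lipid and 4 µM of either content probe.
3. Compare corresponding batches for size, lipid concentration, protein incorporation and spectra with and without detergent. Resolve mismatches first.
4. Record both pairs in the same session, with and without calcium–C2AB. Add 5 µM unlabeled streptavidin, leaving it out of content detergent calibrations.
5. Plot the two directions separately for each readout.

If they agree within preparation variability, calibrate the probe responses and then estimate fusion. If they diverge, describe the stimulation as dependent on labeling, and give no single fusion value, including an average. Lipid composition may influence the gap, so don't borrow another laboratory's correction.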